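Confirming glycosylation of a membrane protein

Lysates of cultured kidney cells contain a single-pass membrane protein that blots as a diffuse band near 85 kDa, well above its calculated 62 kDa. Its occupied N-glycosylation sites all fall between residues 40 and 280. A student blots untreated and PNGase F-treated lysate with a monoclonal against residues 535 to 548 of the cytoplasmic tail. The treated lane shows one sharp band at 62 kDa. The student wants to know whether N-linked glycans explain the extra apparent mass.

They do, and the blot can be read in the ordinary way. PNGase F converts glycosylated asparagines to aspartate, and it can cost a monoclonal its signal when an occupied site lies within or beside the epitope. This antibody binds the cytoplasmic tail, more than 250 residues from the nearest such site, so digestion leaves its target unchanged. Subtract the treated position from the untreated one and report that N-linked glycans account for roughly 23 kDa of apparent mass. The band sharpens because differently glycosylated forms now migrate together.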